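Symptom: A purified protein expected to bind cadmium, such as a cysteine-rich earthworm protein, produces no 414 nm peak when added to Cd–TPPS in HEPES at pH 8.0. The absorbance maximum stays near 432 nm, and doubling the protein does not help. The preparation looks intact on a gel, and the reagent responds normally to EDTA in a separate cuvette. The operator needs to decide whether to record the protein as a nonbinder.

Likely cause: Released dye may be sticking to the protein. This red-shifts its band until it resembles the cadmium complex. Higher protein loads favor the masking, and a separate EDTA cuvette cannot detect it.

Action: Record the result as inconclusive and repeat with 0.1% SDS to keep dye off the protein. Let the 432 nm band develop from 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH, pH 8.0. Add the SDS, followed by about 0.05 mg/mL protein. Scan from 400 to 450 nm against a blank lacking protein. Growth at 414 nm with a decline at 432 nm indicates binding.

Verification: Compare protein plus cadmium-free TPPS with and without SDS. The detergent should return a shifted peak to 414 nm. Spike the actual sample cuvette with EDTA and confirm that this peak appears there too.

If still negative: These conditions are not widely validated. SDS may disrupt the site, or binding may be weak or slow. Settle important cases by calorimetry, omitting both dye and detergent.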